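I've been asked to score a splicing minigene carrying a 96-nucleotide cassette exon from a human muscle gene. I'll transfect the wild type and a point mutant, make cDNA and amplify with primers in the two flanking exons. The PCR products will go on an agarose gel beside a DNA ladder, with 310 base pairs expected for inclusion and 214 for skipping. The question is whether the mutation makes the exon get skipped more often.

Can I read splicing from band positions here? I know of a case where that fails. Intron circles from a tagged fly leucine tRNA reporter run as doublets on urea gels with only one junction detected, and a helix mutant runs slowly with its junction unchanged. If I were comparing RNA circles like those, I'd want junction sequences before claiming that a cut had moved.

But my gel will contain linear double-stranded PCR products. Whatever makes those RNA circles migrate oddly, it has no bearing on sizing this DNA. The two expected products also differ by exactly the length of a known exon.

So I'll run the ordinary assay, with no-RT and no-template controls and identical amplification conditions for both constructs. I'll size the bands against the ladder and divide each intensity by product length, since longer DNA binds more stain. The skipped fraction is the corrected lower band divided by the sum of both corrected bands.

I'll score 310 as inclusion and 214 as skipping, and compare that fraction across replicate transfections.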